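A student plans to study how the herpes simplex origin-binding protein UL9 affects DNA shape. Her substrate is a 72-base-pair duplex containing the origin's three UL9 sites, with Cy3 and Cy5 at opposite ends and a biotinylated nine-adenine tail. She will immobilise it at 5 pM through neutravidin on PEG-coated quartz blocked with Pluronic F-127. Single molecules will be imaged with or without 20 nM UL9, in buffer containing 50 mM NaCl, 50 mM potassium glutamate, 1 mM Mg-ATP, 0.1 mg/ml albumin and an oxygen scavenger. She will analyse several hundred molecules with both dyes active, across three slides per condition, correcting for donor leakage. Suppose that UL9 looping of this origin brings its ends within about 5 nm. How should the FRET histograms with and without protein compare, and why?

Your free duplex is about 24 nm long, well below DNA's roughly 50 nm persistence length. With a Cy3/Cy5 Förster radius of roughly 5.5 nm, it should give essentially no transfer.

Could tethering or labelling leave it unoccupied? The dyes sit at the ends, the tail provides a spacer, and the coating and albumin limit protein loss to surfaces. At 20 nM, UL9 is in vast excess and binds the origin tightly and cooperatively. Binding would have to weaken greatly to hide looping, and partial occupancy would only shrink the looped peak.

Could UL9 instead unwind the DNA, given ATP and a tail? Efficient origin unwinding generally needs ICP8, and your short, anchored tail is a poor loading site. Fully separated strands would also lose a dye and be excluded, along with bleached acceptors, provided you check Cy5 by direct excitation. Neither would create false high FRET.

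You should therefore see one peak near zero without protein, and an additional population at roughly 0.5–0.7 with UL9, or higher if the ends come closer than 5 nm, because looping brings the dyes within transfer range. A residual zero peak will probably remain, representing unbound or bound but unlooped DNA.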